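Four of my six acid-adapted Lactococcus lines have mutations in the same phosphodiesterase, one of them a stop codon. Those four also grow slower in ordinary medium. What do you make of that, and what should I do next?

Reduced activity of that enzyme very likely improves acid tolerance at a cost to growth. Four hits indicate selection, provided they arose independently, and the stop points to at least partial loss of function. If the gene is gdpP (yybT), this fits known biology: its loss raises cyclic di-AMP, restricting potassium and compatible solute uptake, and is linked to acid resistance and salt sensitivity. Other mutations could still explain the slow growth.

1. Check the gene's identity and compare alleles, since identical changes may have come from the starter culture. Look for related pathway mutations in the other two lines.
2. Spot all six and the ancestor on GM17 with 0, 0.25 and 0.5 M added NaCl. Sensitivity in just those four would support high cyclic di-AMP, which LC-MS can confirm.
3. Put the exact stop into the ancestor, since a deletion may not mimic it, and repair it in the evolved line. If both traits follow the allele, you have a real trade-off. If editing is difficult, complement with the wild-type gene on a low-copy plasmid against an empty vector control.
4. Measure ordinary growth, growth at your selection pH and acid survival in at least three independent cultures. Match growth phase, because slow or stationary cells often tolerate acid better anyway.

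Work from frozen stocks with few passages, as gdpP mutants readily acquire suppressors, often in the cyclase gene cdaA.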